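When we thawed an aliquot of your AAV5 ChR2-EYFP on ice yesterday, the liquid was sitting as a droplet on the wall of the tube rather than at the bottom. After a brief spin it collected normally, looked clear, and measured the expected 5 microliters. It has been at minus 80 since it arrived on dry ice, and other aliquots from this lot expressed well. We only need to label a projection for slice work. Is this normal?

Yes, this is normal. Small volumes often cling to the tube wall after handling and freeze there. Yours was clear, at full volume and properly stored, so use it at your usual dose without re-titering.

1. Keep it at 4 degrees and use it within about a week, since refreezing can reduce titer.
2. On surgery day, mix gently, spin briefly and keep it capped on ice. Avoid vortexing.
3. Allow your usual expression time, typically four to six weeks for good terminal labeling.

Spinning every aliquot before opening is a good habit, as it keeps you from losing virus on the cap.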